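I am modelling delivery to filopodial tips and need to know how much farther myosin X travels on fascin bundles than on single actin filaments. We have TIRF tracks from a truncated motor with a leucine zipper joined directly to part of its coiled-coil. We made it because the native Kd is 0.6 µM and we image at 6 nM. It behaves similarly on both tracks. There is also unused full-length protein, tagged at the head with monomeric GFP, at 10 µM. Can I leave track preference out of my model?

Not yet. Myosin X pairs through an antiparallel coiled-coil, and attaching a zipper directly can alter that geometry. An unsuitable fusion can lose half its speed or more on bundles, so your model could inherit an artefact. Take the parameters from the full-length protein, which you can probably image as it is.

The case for the zipper rests on equilibrium. With M = (Kd/4)(√(1 + 8C/Kd) − 1) for free monomer at total concentration C, the dimer fraction 1 − M/C is about 2% at 6 nM. Yet it is 84% in your stock, and those dimers need time to separate. Neither the Kd nor an assumed on-rate reliably tells you how long. Nor does autoinhibition oblige you to add cargo or lipid, since a small active population is sufficient.

1. Set up chambers with each type of actin, and have the microscope ready before touching the motor.
2. For every chamber, take protein from the 10 µM stock, bring it to 6 nM and flow it in immediately. This is the step that matters most.
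3. Acquire a few minutes at 5–10 frames per second, at 30 °C with 50 mM KCl and 1 mM ATP. Expect runs of roughly three seconds.
4. Follow run frequency per actin length in unbleached fields as the dilution ages. Compare it with a sample diluted well beforehand. The dimer lifetime is unmeasured, and fewer runs in that sample would support carryover.
5. Estimate speed and run length on both tracks at matched times after dilution. Expect roughly twice the speed and two to three times the distance on bundles, but put your own values in the model.
6. Check the fusion against those values, and compare steps at about 2 µM ATP. If it differs and you still need one, put about twenty flexible residues between the complete coiled-coil and the zipper, then validate again.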